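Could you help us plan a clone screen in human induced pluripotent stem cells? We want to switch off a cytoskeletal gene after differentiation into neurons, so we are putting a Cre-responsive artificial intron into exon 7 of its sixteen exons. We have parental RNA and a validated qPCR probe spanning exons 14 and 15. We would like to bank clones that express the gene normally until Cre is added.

Your existing probe is the natural first choice, but it could pass faulty clones. The intron's donor can reach directly to exon 8, deleting exon 7's downstream stretch from some messages before Cre and, where the locus is affected, virtually all afterwards. Position the insert so that this deletion causes a frameshift. Then measure that stretch's junction with exon 8, with and without Cre, and favor clones matching parental levels beforehand. Human cell results are inconsistent and the skipping frequency is unknown, so run both assays on each candidate.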